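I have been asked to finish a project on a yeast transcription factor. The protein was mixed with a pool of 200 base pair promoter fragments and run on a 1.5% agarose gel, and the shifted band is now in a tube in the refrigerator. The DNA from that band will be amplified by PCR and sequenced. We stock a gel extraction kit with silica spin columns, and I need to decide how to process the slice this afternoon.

I should use the gel extraction kit exactly as its instructions say. I did pause over putting a protein-containing slice through a hot dissolving step and onto silica. When protein is the thing to be recovered, that routine gives poor yields, apparently because it binds and then fails to elute, perhaps after oxidative crosslinking. For that job I would dissolve the gel in 5 M NaI and 1 M NaCl, with about 1% DTT added before heating.

Here, though, the material going forward is DNA. It has no thiol groups to form disulfides, and the kit's chaotropic buffer will denature the transcription factor and release the fragments. It does not matter if the protein stays on the membrane, so a reductant has no useful job to do.

I will weigh the slice, add the specified volume of binding buffer and warm it until dissolved. Then I will load the column, use the supplied wash, spin it dry and elute in the kit's Tris buffer. A small test PCR with a no-template control will tell me whether the eluate is ready.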